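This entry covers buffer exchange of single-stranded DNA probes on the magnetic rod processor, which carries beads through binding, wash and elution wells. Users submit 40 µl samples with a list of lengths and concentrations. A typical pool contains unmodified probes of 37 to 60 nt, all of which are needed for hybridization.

1. Set isopropanol by the shortest probe, using at least 51% for 37 nt. A seemingly ample 41% keeps most long probes but loses about nine-tenths of a 37-mer.
2. Calculate total volume as sample volume divided by (0.625 − isopropanol fraction). Make 37.5% of it bead suspension (20% PEG, 2.5 M NaCl) to hold PEG at 7.5%.
3. For 51%, add 130 µl of beads and 177 µl of pure isopropanol. Measure carefully, because three points less nearly halves the shortest probe's recovery.
4. Check that probe alone by fluorometry before and after processing, since bead formulations differ.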